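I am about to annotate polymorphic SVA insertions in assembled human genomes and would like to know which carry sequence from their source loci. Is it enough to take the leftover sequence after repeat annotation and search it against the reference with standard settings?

That will miss some. These transductions can be only 9 bp, and longer ones can match several loci, so avoid demanding 30 bp and one hit. Compare short 3′ segments directly with similar candidate source SVAs and their flanks, looking for the source's target-site duplication (TSD). Trust them only at lengths where candidates clearly beat equally many unrelated SVAs. For multiple hits, filter by identity, then exclude as origins those followed by poly(A) or enclosed with an SVA in one TSD pair. Keep both kinds, and report totals with and without the short calls.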